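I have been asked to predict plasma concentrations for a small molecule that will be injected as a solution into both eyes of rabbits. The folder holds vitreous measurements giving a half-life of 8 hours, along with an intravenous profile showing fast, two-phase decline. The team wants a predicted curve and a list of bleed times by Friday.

My first thought is to empty the vitreous straight into plasma, which would put the peak within a couple of hours. But those 8 hours only tell me how quickly drug leaves. It may then pass through a stage nearly as slow before reaching blood. If so, I would predict about twice the true peak, many hours too soon, and undershoot the next day's levels.

So I need a transit compartment. With amounts A in vitreous, B in transit, C central and P peripheral:

dA/dt = −k1·A

dB/dt = k1·A − k2·B

dC/dt = k2·B − (k3 + k5)·C + k4·P

dP/dt = k3·C − k4·P

A starts at the dose for both eyes together, and the rest start at zero. Concentration is C/V, where V is central volume.

I will fix k1 at ln(2)/8, or 0.087 per hour, and take k3, k4, k5 and V from the intravenous profile, weighting proportionally so that low concentrations count. Its two phases justify keeping P.

Nothing in the folder determines k2. Evidence for transit is thin, labs disagree, and some drugs peak well within one vitreal half-life, so I must check ours. I will simulate both direct transfer, feeding k1·A into C, and transit with k2 at k1/3, k1 and 3·k1. With fast systemic elimination:

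Tmax ≈ ln(k2/k1)/(k2 − k1) + 1/k5

The first term becomes 1/k1 at equal rates and spans about 6–19 hours here. Covering both possibilities matters most, so I will request bleeds at 0.5, 1, 2, 4, 8, 12, 16, 20, 24, 36 and 48 hours. If the first is highest, the peak may be earlier still.

Once results arrive, I will confirm dose proportionality and fit one k2 across doses, holding the other rates fixed. If V was imprecise, I will refit it and check that it stays within its original confidence interval. Then I will compare rise, peak and tail under both models. Total area cannot decide, since both give dose/clearance. If k2 greatly exceeds k1, direct transfer will do.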